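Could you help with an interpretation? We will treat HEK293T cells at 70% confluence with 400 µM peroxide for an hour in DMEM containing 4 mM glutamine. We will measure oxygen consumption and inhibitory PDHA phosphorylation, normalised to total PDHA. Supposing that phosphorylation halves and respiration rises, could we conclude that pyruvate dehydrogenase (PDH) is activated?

Most people would ask whether you had simply lost PDHA protein, but your normalisation answers that.

My concern is that neither measurement is the reaction you want to describe. Indirect signs can look healthy while an essential part is out of action. Antiviral influenza particles, for example, can give normal counts yet suppress virus poorly, probably because many lack the genome segment that does the interfering.

Your blot likewise counts complexes as ready without inspecting their DLAT subunit. Respiration is no independent safeguard, because peroxide can increase it through glutamine use. You could report activation of an enzyme that has slowed.

Under your conditions, activity most likely falls, because reversible oxidation of three DLAT cysteines outweighs dephosphorylation. Not every laboratory finds this, so test it. Isolate mitochondria with phosphatase inhibitors, avoid reductants that could erase the inhibition, and normalise PDH activity to protein. Repeat the respiration measurement with a glutaminase inhibitor. Until then, write that phosphorylation decreased, and that activity was unmeasured and may have decreased too.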